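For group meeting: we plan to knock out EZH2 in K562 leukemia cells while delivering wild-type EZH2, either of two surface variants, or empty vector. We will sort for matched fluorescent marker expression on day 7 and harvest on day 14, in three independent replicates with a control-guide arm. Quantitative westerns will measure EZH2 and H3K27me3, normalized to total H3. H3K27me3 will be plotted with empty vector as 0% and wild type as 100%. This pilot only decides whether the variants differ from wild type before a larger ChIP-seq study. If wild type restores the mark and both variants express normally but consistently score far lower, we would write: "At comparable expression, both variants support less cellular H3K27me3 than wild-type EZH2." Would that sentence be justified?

The first thing to consider is whether day 14 reflects the introduced protein or leftover endogenous activity. A rescue experiment relies on the old enzyme and its mark being cleared, largely through turnover and cell division. K562 cells normally double about daily, and even at half that rate, the week after sorting alone would dilute old histones roughly tenfold. Unedited cells and EZH1 may sustain some H3K27me3, but they also contribute to the empty-vector baseline. Restoration by wild type, judged against that baseline and your control-guide arm, would show that the assay has a usable range.

Delivering the knockout and rescue together raises the possibility that the guide also cuts the transgene. However, that would affect wild type too, and a variant mutation within the target site would tend to protect the variant. It would not explain successful wild-type rescue beside two normally expressed variants that score poorly.

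Matched fluorescence does not guarantee matched protein, particularly a week after sorting, but you are measuring EZH2 directly at harvest. The empty-vector lane will show how much of that signal could be endogenous. If a surface substitution weakened antibody binding, you would be underestimating the variant's abundance, which would make its deficit more convincing.

Your scale also needs a thought, because 0% means the level with empty vector and does not mean no methylation. A variant scoring 20% therefore does not necessarily have 20% of wild-type activity, and one that competes with EZH1 for partners could even score below zero. Still, rescaling preserves the order of the samples, which is all your sentence claims. Total H3 accounts for histone loading, and modest western nonlinearity would alter the size of a large, repeated gap without reversing it.

Finally, a surface variant could lower the mark through impaired complex assembly, localization, recruitment or catalysis. These westerns cannot separate those explanations, but each is a way of supporting less cellular H3K27me3, so your wording holds under all of them.

If the results come out as you describe across the three replicates, the sentence is justified. Run the pilot as planned.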